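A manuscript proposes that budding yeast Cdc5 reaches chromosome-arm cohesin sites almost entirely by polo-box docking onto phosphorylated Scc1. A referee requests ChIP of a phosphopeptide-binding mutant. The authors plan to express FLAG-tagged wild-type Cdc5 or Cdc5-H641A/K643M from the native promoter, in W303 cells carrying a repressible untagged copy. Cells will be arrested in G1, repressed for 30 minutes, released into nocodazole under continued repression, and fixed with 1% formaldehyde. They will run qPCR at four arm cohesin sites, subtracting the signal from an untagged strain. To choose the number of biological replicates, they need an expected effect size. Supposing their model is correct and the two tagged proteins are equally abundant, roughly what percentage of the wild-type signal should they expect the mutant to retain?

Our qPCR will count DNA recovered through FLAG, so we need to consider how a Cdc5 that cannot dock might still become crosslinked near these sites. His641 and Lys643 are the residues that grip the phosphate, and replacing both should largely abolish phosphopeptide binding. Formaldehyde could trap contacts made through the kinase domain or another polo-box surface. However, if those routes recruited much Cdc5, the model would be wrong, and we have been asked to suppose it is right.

We have not, though, been told that this mutant cannot dock. That premise is ours, borrowed from how the pincer behaves with short phosphopeptides in solution. In a cell, Cdc5 meets a whole protein that may carry several docking sites, and its peptide-binding cleft is still there. If we saw a substantial signal, we could not tell a wrong model from a leaky allele.

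Thinking it through gets us to that ambiguity and no further. The missing fact comes from limited experimental evidence on the mutant, which turns out to keep around half to two thirds of its ChIP signal at cohesin sites. Nearly eliminating recruitment takes substitutions in the cleft. Multiple contacts with Scc1 might explain the difference, but that is untested, and we should not assume the same for other polo-box partners.

We should expect roughly 60% of the background-subtracted wild-type signal and, since that figure is approximate, base the replicate calculation on a reduction of about 30%. To resolve the ambiguity, we should put the cleft mutant W517F/V518A/L530A through the same repression and arrest, checking that its protein level matches. Near-background signal from that allele beside a partial loss from the pincer mutant is the pattern to expect if the authors are right.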